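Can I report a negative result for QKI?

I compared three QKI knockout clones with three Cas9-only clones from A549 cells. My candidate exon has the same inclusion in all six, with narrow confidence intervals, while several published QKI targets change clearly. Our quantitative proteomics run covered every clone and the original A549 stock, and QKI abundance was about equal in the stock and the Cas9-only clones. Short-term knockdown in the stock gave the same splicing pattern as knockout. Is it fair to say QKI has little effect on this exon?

Comparing knockouts with Cas9-only clones is standard, and its weakness is that a selected control can express far less protein than its parent despite showing a band. Exons needing the full amount may then appear unresponsive.

Your proteomics puts the controls at the original stock's level, so you really did compare normal QKI with none. The published targets and the knockdown support that reading. Go ahead and report little effect on this exon in A549 cells under your conditions, giving the inclusion difference and its confidence interval.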